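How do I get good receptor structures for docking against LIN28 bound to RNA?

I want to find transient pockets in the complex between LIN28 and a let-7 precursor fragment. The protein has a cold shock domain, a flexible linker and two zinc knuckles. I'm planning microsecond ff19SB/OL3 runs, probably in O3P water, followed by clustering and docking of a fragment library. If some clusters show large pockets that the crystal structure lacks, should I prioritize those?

The natural first move is to take the most varied trajectory and dock into its biggest pockets. However, polarizable O3P with ff19SB/OL3 disorganizes some proteins in RNA complexes within hundreds of nanoseconds, starting at long loops and termini. That looks like excellent sampling, and you could end up docking into holes in a damaged protein.

1. Replace O3P with fixed-charge water and matching ion parameters. This matters most. For microsecond runs, start with ff14SB/OL3 in SPC/E.

2. If you want ff19SB/OL3 as well, run matched replicas in OPC, but don't rely on them alone. On this timescale OPC disrupts some intricate RNA folds, though simpler RNAs are little affected. It also breaks much of the ribosomal L1 stalk's protein-RNA interface, and how far that carries over to other complexes is unsettled.

3. Equilibrate, then run at constant pressure and 310 K. Steps of 4 fs with hydrogen mass repartitioning are workable in both waters.

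4. Watch both zinc sites, because unrestrained zinc often escapes in fixed-charge water too. If an ion leaves, try restraints in a short run and check whether the site holds before extending it.

5. List the native contacts in the folded domains, across the interface and within any RNA tertiary structure. For each group, plot the fraction retained against time, right to the end. A complex that is stable at 500 ns can still fail later.

6. Compare the two sets. Where OPC replicas repeatedly lose contacts without regaining them and SPC/E replicas keep them, assume probable damage and open those frames in a viewer.

7. Cluster only after this check. Stability doesn't prove accuracy, and both setups, especially the SPC/E one, can make complexes too compact, so retain open OPC conformations that pass.

Dock into the pockets that appear while the surrounding fold and interface remain intact.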